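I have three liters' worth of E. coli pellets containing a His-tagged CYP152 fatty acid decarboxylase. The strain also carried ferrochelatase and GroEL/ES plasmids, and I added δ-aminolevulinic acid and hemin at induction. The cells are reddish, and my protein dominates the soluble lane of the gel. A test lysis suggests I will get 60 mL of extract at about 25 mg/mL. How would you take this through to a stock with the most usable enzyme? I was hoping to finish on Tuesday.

Plan to finish on Wednesday, because the most valuable step is an overnight incubation of the extract with hemin. Red cells show that some heme is present, but even with your additives and helper proteins, around half the enzyme may have none. Nickel resin captures both forms. Loading the empty protein first should give about half again as much holoenzyme.

1. Break the cells in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0, and spin out the debris.
2. Precipitate nucleic acids with 0.1% (v/v) polyethylenimine, spin, and retain the supernatant.
3. Measure its total protein, and reserve a small untreated portion to purify for comparison.
4. Weigh out 0.02 mg hemin for each mg of total protein. If your estimate holds, 1,500 mg of protein calls for 30 mg.
5. Add the hemin and incubate for 16 hours. As general practice, I would dissolve it freshly in a little dilute NaOH, stir it in dropwise, recheck the pH and mix gently at 4 °C under foil.
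6. Spin again to remove precipitate.
7. Bind to Ni-NTA, wash at 50 mM imidazole and elute at 250 mM. Desalt into 50 mM sodium phosphate and 300 mM NaCl, pH 7.5. These columns also clear surplus hemin.
8. Divide moles of heme, measured by pyridine hemochromagen, by moles of enzyme, measured by Bradford.

Occupancy tends to level off near 75%, and treating the purified stock again is unlikely to improve it. Look for a Soret maximum at 415-416 nm, with smaller bands near 536 and 571 nm. Nonspecifically bound hemin also registers in the assay, so verify that fatty acid moves absorbance toward 390 nm and measure turnover per heme.

This recipe rests on few enzymes and has not been optimized. Your untreated portion will show whether occupancy and total activity really improve.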